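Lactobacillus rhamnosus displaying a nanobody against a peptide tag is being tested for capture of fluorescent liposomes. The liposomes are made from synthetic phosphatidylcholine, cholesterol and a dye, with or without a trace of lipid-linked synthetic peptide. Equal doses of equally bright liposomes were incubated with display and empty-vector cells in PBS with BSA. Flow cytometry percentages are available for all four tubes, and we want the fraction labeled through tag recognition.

A display cell becomes fluorescent through recognition or through incidental sticking. When sticking is uncommon, the contributions approximately add, so tagged liposomes give T = S + B, where S is specific capture and B is background. Untagged liposomes give U = B′. Subtraction recovers S provided that B′ equals B.

That equality can fail for enveloped particles budded from cells. Those carry producer-cell glycoproteins that probably bind bacterial lectins, and particles lacking the envelope protein can stick more than those bearing it. Competition with methyl-α-D-mannopyranoside is useful in that case.

These liposomes, however, are assembled from defined ingredients containing no glycoproteins or other sugars. Lectins have no glycan to bind, so a competing sugar has nothing to displace. The existing BSA buffer and untagged blank are appropriate.

Therefore, calculate S = T − U from the display-strain tubes. As the routine specificity check, calculate the same difference for empty-vector cells, where it should be near zero. Report S alongside the four percentages.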